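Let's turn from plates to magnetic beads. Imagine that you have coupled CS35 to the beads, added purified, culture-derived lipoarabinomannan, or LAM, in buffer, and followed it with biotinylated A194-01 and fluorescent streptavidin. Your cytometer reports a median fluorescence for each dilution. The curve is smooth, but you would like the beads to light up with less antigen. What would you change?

Fluorescence counts only the arabinan ends that antibodies can reach, and esters probably cover many of them. A brighter dye cannot expose those ends. So give the LAM 0.25 N NaOH, starting with two hours at 37 °C, then neutralize and desalt. You lose the fatty acids needed for coating plastic, but your beads capture by antibody. On plates, expect saturation with nearly tenfold less antigen. On beads the gain is unverified, so titrate treated and mock-treated LAM at matched carbohydrate and compare their half-maximal concentrations.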